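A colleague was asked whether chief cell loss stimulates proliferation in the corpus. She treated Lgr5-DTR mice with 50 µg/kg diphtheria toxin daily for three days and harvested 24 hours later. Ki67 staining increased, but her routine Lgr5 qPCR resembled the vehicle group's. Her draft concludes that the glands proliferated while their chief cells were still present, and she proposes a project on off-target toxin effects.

Review: The proposal depends on chief cells having survived, which neither Lgr5 qPCR nor in situ hybridization establishes. Upregulation in remaining cells can apparently conceal almost total ablation at this time point. She should stain neighboring sections for gastric intrinsic factor, divide positive cells per gland by the vehicle mean, and subtract from one. If depletion is nearly complete and histology agrees, the proliferation fits a response to chief cell loss. Laboratories differ on whether Lgr5 stays level, so she should check it against each mouse's count before rewriting.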